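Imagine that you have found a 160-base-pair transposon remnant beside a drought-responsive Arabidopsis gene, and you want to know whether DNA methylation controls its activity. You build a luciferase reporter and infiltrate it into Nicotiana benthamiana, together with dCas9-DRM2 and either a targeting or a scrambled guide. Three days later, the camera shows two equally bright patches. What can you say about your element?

You can say very little so far. You assumed that you were writing on a blank page, but the leaf may have methylated that DNA already. So the thing to remember today is to bring an eraser: dCas9 fused to the catalytic domain of human TET1.

Put your remnant in front of a minimal promoter, since it may not drive luciferase unaided. Design left, middle and right guides, and give each its own patch. Editing seems to stay close to the guide, so do not skip the middle.

Now cross those guides and a scrambled one with three proteins: working TET1 fusion, dead TET1 fusion and dCas9 by itself. The last two tell you what merely sitting on the DNA does. Add two reporters that ought to ignore the treatment, the bare minimal promoter and an element known to be methylation-independent. Keep DRM2, with a dead partner, in case your element stays unmethylated.

Within each leaf, take targeting over scrambled for working TET1, and divide by the same ratio for dead TET1. Call that R, and ask whether log R differs from zero across plants. If R falls below one, methylation was helping. If it rises above one, methylation was repressing. Flip that for DRM2, and suspect an artifact if your binding controls shift similarly.

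I should warn you that the evidence here is narrow. Host methylation has been inferred, feeble DRM2 is another explanation, and no typical effect size is known. Check for yourself by bisulfite sequencing scrambled and targeted reporters. Heavy starting methylation points you to TET1, and light methylation points you to DRM2. If methylation never changed, equal brightness settles nothing.

Finally, if the page is full, find a blank one. Baker's yeast has no methylation of its own. Integrate your element before an aureobasidin A resistance gene, express dCas9-MQ1(Q147L), and compare growth with targeting and scrambled guides over at least eight colonies. Check that methylation inhibitors reverse any difference. Remember, though, that an element which does nothing in yeast may just be missing its plant proteins.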